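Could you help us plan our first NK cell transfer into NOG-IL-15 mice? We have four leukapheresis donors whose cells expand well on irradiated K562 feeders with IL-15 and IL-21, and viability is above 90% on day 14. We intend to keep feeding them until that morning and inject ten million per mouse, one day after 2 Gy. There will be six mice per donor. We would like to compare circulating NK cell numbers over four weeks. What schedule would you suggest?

Take all cytokines away for the last two days of culture, and lower the radiation dose. Cells fed until injection arrive activated and can trigger steep weight loss in a day or two. Because this varies by donor, you could lose particular groups from your comparison. Resting the cells can avoid it without reducing engraftment.

1. Use first-cycle cultures, and expand more cells than you need.
2. On day 10, give 0.9 Gy. Even 1.5 Gy can be too toxic for this strain.
3. On day 12, wash all four cultures and replate them without IL-15, IL-21 or any other cytokine.
4. On day 14, confirm that CD69 is lower than in an aliquot kept in cytokines, and inject ten million viable cells.
5. Record weights before irradiation, at transfer and every day thereafter, paying closest attention at 24–48 hours.
6. Count human CD45-positive, CD56-positive blood cells weekly, expecting a peak around days 7–14.

Not every lab sees the same benefit, so test each donor in a few mice beside radiation-only controls before committing the full cohort.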